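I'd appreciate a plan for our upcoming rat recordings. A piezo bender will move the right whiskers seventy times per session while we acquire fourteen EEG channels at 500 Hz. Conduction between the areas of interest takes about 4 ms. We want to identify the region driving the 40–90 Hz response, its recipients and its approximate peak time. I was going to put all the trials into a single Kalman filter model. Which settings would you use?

Your approach suits these data. Joint fitting with a General Linear Kalman Filter obscures the driver when evoked rat EEG is analyzed at 1000–2000 Hz with typical constants. You are acquiring at 500 Hz, where it recovers the driver, its recipients and a plausible latency.

Use two lags to cover your 4 ms, and choose adaptation constants between 0.02 and 0.05. Fit all seventy trials together as intended, convert the coefficients to squared partial directed coherence, and report the region with the greatest 40–90 Hz outflow, along with its targets and peak time.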